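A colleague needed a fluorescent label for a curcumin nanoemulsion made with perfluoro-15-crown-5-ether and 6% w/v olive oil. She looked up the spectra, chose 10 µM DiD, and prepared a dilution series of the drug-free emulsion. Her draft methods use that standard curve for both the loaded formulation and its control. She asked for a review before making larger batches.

The shared standard curve is the weak point. Expect the curcumin emulsion's DiD curve to fall below the control's, so that this calibration underestimates loaded droplets. Checking spectra excludes only direct absorption and resonance energy transfer. Drug and dye still crowd into a thin oil and cosolvent layer, at perhaps ten times their nominal concentrations, where other interactions are possible.

I recommend trying DiR, which curcumin leaves essentially unchanged despite its close resemblance to DiD. That preference rests on little evidence and has no established mechanism, so it needs checking in this recipe.

For each dye, she should prepare loaded and drug-free emulsions with identical oil, cosolvent and processing. After resuspension, she should read triplicates from neat to 1:16 in twofold water dilutions at fixed gain, using 644/665 nm for DiD and 750/780 nm for DiR. The deciding quantity at each dilution is R = (loaded − blank)/(drug-free − blank). One curve can serve both formulations only if R matches 1 within independent batch variation. Otherwise, each needs its own.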